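Experiments can wear out the cells they depend on, and the wear can look like a discovery. Remove an inhibitory receptor subunit from certain neurons in an adult mouse's hypothalamus, and they become more excitable. Weeks later they may be dead, probably from overexcitation. The animal's obesity, credited to altered signalling, could then reflect missing brain tissue.

Even observation carries a cost. Cerebellar interneurons supplied with a fluorescent calcium sensor by viral injection brighten quickly, but can degenerate within a fortnight, for unknown reasons. Waiting the conventional three weeks misses them. These cases need not share a mechanism to share a problem: the measurement arrives after the damage.

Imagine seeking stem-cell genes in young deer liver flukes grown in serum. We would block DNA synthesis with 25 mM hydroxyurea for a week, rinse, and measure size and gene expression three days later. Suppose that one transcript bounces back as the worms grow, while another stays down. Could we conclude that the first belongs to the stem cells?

The comparison assumes that ending a lengthy treatment restores the starting conditions. But accumulated injury does not necessarily leave with its cause. The stem cells, called neoblasts, could be out of action like those neurons, while the animal around them carries on. We might then pursue a general growth gene and discard the real marker.

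In juveniles of the common liver fluke, Fasciola hepatica, this treatment cannot be regarded as a reversible pause. Growth resumes within three days, but nuclei tagged with EdU, a label for new DNA, remain scarce. A neoblast transcript should stay low. The evidence covers one regimen, so deer flukes need their own check: a final 24-hour EdU pulse and known neoblast markers, compared with untreated worms of equal age. If those stay down, favour the second transcript. Ask for rebound only at a dose shown to let proliferation restart.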